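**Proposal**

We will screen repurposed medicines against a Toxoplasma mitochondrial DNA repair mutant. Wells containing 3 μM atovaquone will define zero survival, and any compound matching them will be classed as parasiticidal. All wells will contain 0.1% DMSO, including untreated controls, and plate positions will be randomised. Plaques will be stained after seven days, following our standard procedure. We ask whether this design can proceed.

**Review**

Solvent differences, the common objection, are dealt with by the uniform DMSO.

My concern is that failure to appear by a routine date is being equated with death. Anything that slows growth enough will meet that definition. Sulfonamide-resistant E. coli illustrate this: they grow so sluggishly under the drug that plates read at the usual two days seem to hold no resistant mutants.

Here the zero-survival control may itself be full of living parasites. Compounds that only retard growth would match it and be promoted as killers.

Repair mutants can survive continuous atovaquone with no plaques at day 7, so this control cannot be assumed to mean zero. Please add drugs after 4–5 hours of invasion, leave them on, and examine spare plates for healthy vacuoles on days 5 and 7. Fix untreated plates separately while countable. Hold atovaquone plates to about day 12, a working figure from one lineage, and follow plaque-free candidates at least as long, using spares to establish their endpoints.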